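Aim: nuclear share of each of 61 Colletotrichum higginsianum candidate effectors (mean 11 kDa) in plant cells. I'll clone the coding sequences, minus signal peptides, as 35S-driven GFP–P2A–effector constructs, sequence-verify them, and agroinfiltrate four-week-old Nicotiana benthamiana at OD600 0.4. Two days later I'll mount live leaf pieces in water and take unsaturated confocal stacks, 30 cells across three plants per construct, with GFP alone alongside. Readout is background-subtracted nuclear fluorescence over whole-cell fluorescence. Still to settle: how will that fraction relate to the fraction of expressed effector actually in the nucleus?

Fluorescence reports an effector's location only while GFP is attached to it. P2A makes the ribosome skip a peptide bond, so these constructs will mostly yield two separate proteins: GFP with a short tail, and an unlabelled effector. Free GFP, at about 27 kDa, diffuses through nuclear pores and fills the nucleus and cytoplasm wherever the effector goes. Incomplete skipping will leave some fusion protein, which could shift the signal for strongly targeted effectors, but by an amount that also depends on skipping efficiency and protein stability.

I need to replace P2A with a flexible linker and check fusion integrity by immunoblot. Because an average fusion of about 38 kDa can still enter nuclei passively, I should judge enrichment against GFP alone.

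As designed, the measured fraction will be close to the GFP-only value for nearly all 61 constructs, and it will not tell me what fraction of each effector is in the nucleus.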